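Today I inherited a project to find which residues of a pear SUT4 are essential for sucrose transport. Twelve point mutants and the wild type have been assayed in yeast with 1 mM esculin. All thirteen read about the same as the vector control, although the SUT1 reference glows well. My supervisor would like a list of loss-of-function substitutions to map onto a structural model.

I cannot score lost function until the wild type shows some. A healthy low-affinity carrier can sit at background in 1 mM esculin, however well SUT1 performs. I will first retest wild type and vector with 8 mM at pH 5, adding 20 mM sucrose, glucose or sorbitol to separate wells. Only reproducible uptake that sucrose preferentially reduces will justify rerunning the mutants. That concentration suits potato SUT4, but experience elsewhere is uneven, so I will also check 2 and 4 mM. Continued silence would send me to radiolabelled sucrose.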